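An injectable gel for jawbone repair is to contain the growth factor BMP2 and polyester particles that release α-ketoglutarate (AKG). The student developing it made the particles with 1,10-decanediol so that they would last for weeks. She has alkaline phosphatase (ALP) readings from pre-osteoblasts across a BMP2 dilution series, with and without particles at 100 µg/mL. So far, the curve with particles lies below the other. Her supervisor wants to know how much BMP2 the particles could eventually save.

**1. Can she estimate the saving from these curves?**

She cannot, because this formulation is probably working against her. Pre-osteoblasts readily ingest AKG polyester particles, and breakdown frees as much diol as AKG. The diol can determine the direction of the response. Decanediol particles tend to inhibit differentiation and boost inflammatory cytokines in stimulated macrophages, whereas 1,8-octanediol particles encourage differentiation and leave those cytokines nearly unchanged. She selected for longevity when she needed to select for what her cells tolerate.

**2. Would a harmless result with free decanediol clear the material?**

It would not. Dividing the dose in µg/mL by the repeat-unit mass gives the highest possible diol concentration in the medium, which here is 100/284, or 0.35 mM. That is below the roughly 1 mM at which free decanediol starts to limit growth, but ingested particles may expose the cell interior to more. She must test finished particles as well as free diol.

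**3. How should she reach a usable estimate?**

She should melt equal masses of AKG and octanediol and stir them, catalyst-free, under vacuum at 120 °C for 36 hours. Adding as much 6 kDa polyethylene glycol as AKG by mass gives a more hydrophilic, more active copolymer. The plain polyester is precipitated from dichloromethane into methanol, and the copolymer from methanol into water.

Next, she should dissolve 50 mg in 1 mL of dichloromethane and probe-sonicate it for two minutes in 10 mL of 2% polyvinyl alcohol. After solvent removal and washing, these small particles can be titrated near 20–30 µg per well in 24-well plates.

Because the supporting evidence is slim, she must verify that ALP and mineral exceed untreated, diol-only and size-matched PLGA controls, and assay macrophages with and without lipopolysaccharide. She can then repeat the BMP2 series and compare the doses giving equal responses. Any saving needs confirming in the gel, and she should not assume that particles can replace BMP2 entirely.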